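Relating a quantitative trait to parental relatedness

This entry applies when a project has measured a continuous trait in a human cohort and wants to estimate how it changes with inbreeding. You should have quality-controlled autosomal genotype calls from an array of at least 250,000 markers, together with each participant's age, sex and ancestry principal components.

1. Call runs of homozygosity exceeding 1.5 Mb, because these capture the rare recessives that seem chiefly responsible.
2. Divide their summed length by 3,000 Mb to obtain the inbred fraction, F_ROH.
3. Regress the trait on F_ROH, including age, sex and at least ten components to limit confounding.
4. Avoid substituting frequency-based F_UNI. Chance homozygosity scales its slope by approximately var(F_ROH)/var(F_UNI), hurting outbred cohorts most.
5. Check that F_ROH dominates when both are fitted together, since outside findings conflict and common causal variants can favour F_UNI.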